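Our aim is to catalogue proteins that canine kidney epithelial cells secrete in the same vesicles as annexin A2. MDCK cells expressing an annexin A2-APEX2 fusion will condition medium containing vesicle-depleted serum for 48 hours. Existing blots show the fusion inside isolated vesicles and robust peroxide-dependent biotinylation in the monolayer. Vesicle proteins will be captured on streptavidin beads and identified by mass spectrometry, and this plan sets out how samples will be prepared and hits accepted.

Only vesicles pelleted before labelling will enter the analysis. Adding reagents to the culture can biotinylate the monolayer yet leave fusion-bearing vesicles blank, perhaps because they are so dilute, and subsequent concentration does not restore signal.

Reagent-free medium will be cleared, concentrated approximately tenfold by ultrafiltration and precipitated with polymer. Unlysed pellets will be incubated, without disturbance, in 500 µM biotin-phenol for 30 minutes and then with 1 mM H2O2 for one minute. They will be quenched and washed in 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and extracted in RIPA with quenchers. Cells will be labelled separately.

Because the supporting evidence is qualitative and comes from HEK293 cells, every preparation must show a streptavidin smear clearly exceeding a no-peroxide pellet. Monolayer signal will not satisfy this criterion. Preparations must also contain the fusion, Alix and CD81, and lack calnexin.

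Proteins will be ranked by enrichment over an identically captured unlabelled pellet, which accounts for precipitated contaminants. Hits will be reported as possible co-packaged cargo, with no claim of direct binding.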